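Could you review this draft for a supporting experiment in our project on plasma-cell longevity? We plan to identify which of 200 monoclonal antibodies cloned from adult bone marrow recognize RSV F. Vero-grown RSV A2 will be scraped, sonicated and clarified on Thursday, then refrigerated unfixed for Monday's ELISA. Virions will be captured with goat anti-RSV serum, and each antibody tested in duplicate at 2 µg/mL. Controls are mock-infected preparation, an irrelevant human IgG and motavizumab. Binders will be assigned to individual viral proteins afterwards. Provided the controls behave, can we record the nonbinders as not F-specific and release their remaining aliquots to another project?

Releasing the aliquots makes a false negative the costly error, so I need to know whether a real F antibody could fail while all the controls behave. Mock preparation and irrelevant IgG deal with background, and later protein assignment deals with binders to other antigens. A concentration of 2 µg/mL should be ample for most affinity-matured antibodies. Polyclonal capture could mask some epitopes, but particles carry many copies of F, so I doubt it would hide them all. Using A2 could miss subgroup B-specific clones, although F is conserved enough that I would expect these to be a minority.

That leaves whether Monday's F resembles the F that elicited these antibodies. Prefusion F is metastable and converts irreversibly to the postfusion form. Scraping, sonication and four days unfixed in the refrigerator give it considerable opportunity to do so. I cannot predict how much would remain, but I cannot assume it would be enough.

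Would motavizumab warn me? It binds site II, which is present in both conformations, so it could give an excellent signal on a preparation with almost no prefusion F. Antibodies from naturally infected adults differ from that control in an important way: a substantial share of those against F require the prefusion form, including many against sites Ø and V. They could all read as negative on a plate that passed every control. Follow-up of the binders would never recover them, and the longevity project would inherit a systematically skewed repertoire.

I see a substantial risk of giving away real F-specific antibodies, so I would not classify or release the nonbinders on this ELISA alone. I would keep the aliquots and test the nonbinders against prefusion-stabilized recombinant F, with a prefusion-specific antibody such as D25 confirming that the antigen is intact. Those negative in both assays can then be recorded as having no detectable binding to the F tested, and released.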